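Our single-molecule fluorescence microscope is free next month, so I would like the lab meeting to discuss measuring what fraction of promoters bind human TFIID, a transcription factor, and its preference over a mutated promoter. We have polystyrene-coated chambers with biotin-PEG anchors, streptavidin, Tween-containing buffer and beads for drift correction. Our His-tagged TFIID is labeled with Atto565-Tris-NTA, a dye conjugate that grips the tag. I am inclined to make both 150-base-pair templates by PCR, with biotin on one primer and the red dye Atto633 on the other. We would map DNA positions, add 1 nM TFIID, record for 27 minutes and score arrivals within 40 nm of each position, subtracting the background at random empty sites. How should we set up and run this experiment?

At 1 nM, an association rate of 100,000 to a million per molar per second gives roughly 0.2 to 2 arrivals per promoter in 27 minutes. That is plenty across a thousand templates, though you will be measuring the fraction visibly bound within that window. Tris-NTA typically holds a His tag for tens of minutes or longer, so label loss matters more for dwell times than for arrivals, and unlabeled protein lowers both templates' counts alike.

Chance coincidence looks small too. A 40 nm radius encloses 0.005 square micrometers, so even one surface-stuck protein per square micrometer marks only 0.5 percent of positions, which your empty sites will correct.

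However, 150 base pairs span only about 50 nm, so essentially anything binding anywhere on the tether scores as promoter binding. That includes binding to Atto633, a cationic, fairly hydrophobic dye that could offer a sticky patch to a megadalton complex, even after bleaching. Every template carries one and no empty site does, so subtraction cannot remove its contribution. Suppose 20 percent of promoters and 2 percent of mutants truly bind, while the dye captures TFIID at 10 percent of positions. You would see about 28 and 12 percent, turning a tenfold preference into little more than twofold. That takes a capture rate of only about 60,000 per molar per second, far below the diffusion limit, and Tween may not suppress it.

I cannot say that the dye will stick, but the risk is credible and large enough to design out. Make both templates by PCR with a unique restriction site just inside the dye-bearing end, well clear of the promoter. Map the positions, cut off the dye and wash out the enzyme and fragments, while the beads keep your map registered. Then add TFIID and record as planned, scoring only positions whose red spot disappeared on digestion, and compare the background-subtracted fractions for the two promoters.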